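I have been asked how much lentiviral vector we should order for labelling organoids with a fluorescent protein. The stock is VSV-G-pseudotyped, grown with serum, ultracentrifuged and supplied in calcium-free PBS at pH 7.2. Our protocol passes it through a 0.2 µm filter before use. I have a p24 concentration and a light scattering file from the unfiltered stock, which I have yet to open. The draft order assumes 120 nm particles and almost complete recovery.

First I must establish whether the filter will meet single virions or clusters. With so little serum per virion, this vector can self-aggregate, so I expect the file's main peak near 400-500 nm. Filtration could then cost about half the p24, and the draft order would fall well short.

I will titrate serum up to 10% into several vector dilutions, keeping pH below 7.4, and measure them beside serum blanks at fixed attenuation and position. If the large peak fades as serum per virion rises, clusters are the likely explanation. Serum's own scattering could fool me, so I will also filter treated and untreated aliquots. Dispersed vector should keep its signal.

Then I will calculate recovery as total p24 after filtration divided by total p24 before it. Assay readings vary with aggregation, so I will match serum, pH, calcium and standing time for the assay. The order equals the amount needed divided by recovery under our actual conditions. That loss estimate rests on thin evidence, so my measured recovery will decide.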